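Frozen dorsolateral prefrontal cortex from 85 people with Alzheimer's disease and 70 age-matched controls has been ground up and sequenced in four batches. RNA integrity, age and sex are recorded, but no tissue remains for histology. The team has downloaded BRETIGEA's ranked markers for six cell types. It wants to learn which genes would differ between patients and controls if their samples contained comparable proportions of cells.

Grinding pools RNA, so gene g in sample s has expression y(g,s) = Σ p(k,s) × m(g,k,s), summed over cell types k, where p is the type's share and m its expression level.

For a specific marker, only one term survives: y = p × m. When p varies much more than m and measurement noise, all markers of that type move together, and any subset recovers much the same p. Otherwise an estimator still supplies numbers, but they may say little about abundance. Including all six types assumes two predictions that need testing.

The first is coherence: the top 100 markers should have a substantial median pairwise correlation. About 0.4–0.8 is usual, but BRETIGEA's oligodendrocyte progenitor (OPC) list manages around 0.1.

The second is interchangeability: estimates should correlate across 100 random selections of 50 markers from the leading 500 (25 from 250 for OPCs). OPC estimates tend to fail here too.

Reject types that violate both predictions. Normally this leaves neuron, astrocyte, microglia, oligodendrocyte and endothelial SVD scores, which join diagnosis, batch, RIN, age and sex in a model of previously unadjusted expression. The expectation rests on aged prefrontal and temporal tissue, so other ages, regions or panels require a fresh decision.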